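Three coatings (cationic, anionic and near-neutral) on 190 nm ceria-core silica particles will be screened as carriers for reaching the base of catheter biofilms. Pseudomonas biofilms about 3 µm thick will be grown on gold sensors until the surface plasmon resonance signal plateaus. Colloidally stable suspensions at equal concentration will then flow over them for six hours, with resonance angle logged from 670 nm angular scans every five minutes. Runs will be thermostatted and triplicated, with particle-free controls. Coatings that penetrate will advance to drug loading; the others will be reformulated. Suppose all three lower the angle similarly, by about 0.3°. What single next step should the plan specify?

The next step depends on what a falling angle can represent. At 670 nm, the evanescent field samples roughly the first couple of hundred nanometres above the gold, so the measurement reports on the very base of a 3 µm biofilm. Silica and ceria both have higher refractive indices than water or hydrated matrix. Particles arriving there should therefore raise the angle, while particles held in the upper layers should leave it nearly unchanged. A drop of 0.3° fits neither simple outcome.

Temperature is an implausible cause, since that shift would require warming by many degrees and the runs are thermostatted. Erosion by flow, starvation or a change of carrier liquid should also appear in the particle-free controls. Scattering by ceria cores could broaden the resonance, but is unlikely to move the minimum so far downward in a full angular scan.

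What remains is an action of the particles on the biofilm. Ceria is catalytically active and, if accessible through the silica, can alter redox chemistry, cleave phosphate esters and interfere with bacterial signalling. Dispersal or lifting of the film would replace basal biomass with liquid and lower the angle. A similar response across three surface charges points toward something the particles share. Such loss could be triggered from above without penetration, or could conceal a smaller positive signal from particles that did arrive. The traces consequently cannot justify advancing or reformulating any coating.

The plan should specify confocal depth imaging of the exposed sensors, still hydrated and alongside their particle-free controls, using a biomass stain and reflectance from the ceria cores to locate particles as far as glare from the gold allows. This single examination would show whether the base remains attached and how far each formulation has travelled, with coating decisions held until then. Loss of basal material is the likely explanation, although attributing it to ceria is considerably less secure.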